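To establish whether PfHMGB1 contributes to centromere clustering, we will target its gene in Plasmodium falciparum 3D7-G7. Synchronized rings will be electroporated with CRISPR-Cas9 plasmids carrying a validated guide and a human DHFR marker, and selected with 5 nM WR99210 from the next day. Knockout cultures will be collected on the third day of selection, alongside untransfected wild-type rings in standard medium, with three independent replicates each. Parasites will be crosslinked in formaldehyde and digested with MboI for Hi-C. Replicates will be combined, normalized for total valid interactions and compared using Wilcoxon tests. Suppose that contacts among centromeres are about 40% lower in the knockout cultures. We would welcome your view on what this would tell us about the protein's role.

The interpretation depends first on which parasites supply the chromatin. Transfection of P. falciparum is very inefficient: as a rough estimate, only one parasite in ten thousand to a million establishes the plasmid, and edited populations usually take three weeks or more to emerge. Collection here comes about four days after electroporation, allowing only two replication cycles. A validated guide cannot overcome that delivery limit. Even if knockout abolished centromere contacts, a 40% fall would require roughly 40% of the chromatin to come from edited cells, far beyond what is plausible.

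The harvest will instead consist overwhelmingly of unedited parasites killed or arrested by WR99210, whose DNA can still enter a Hi-C library. Could treatment alone produce so large a difference? It readily could. The drug blocks thymidylate synthesis and stalls parasites as they attempt DNA replication, so damaged, arrested trophozoites and their remnants would be compared with healthy rings. Centromere organization varies with stage, and deteriorating nuclei give more random ligation, which dilutes specific contacts. Normalizing to total valid interactions corrects neither effect.

The 40% reduction would therefore say essentially nothing about PfHMGB1, and most likely reflects drug injury and stage mismatch in genetically wild-type parasites. Selection should continue until healthy parasites return, followed by cloning and confirmation of the disruption and loss of protein. Hi-C should then compare synchronized knockout rings with rings from a similarly transfected and recovered control line, both grown without drug. Restoration of clustering by complementation would secure the attribution.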